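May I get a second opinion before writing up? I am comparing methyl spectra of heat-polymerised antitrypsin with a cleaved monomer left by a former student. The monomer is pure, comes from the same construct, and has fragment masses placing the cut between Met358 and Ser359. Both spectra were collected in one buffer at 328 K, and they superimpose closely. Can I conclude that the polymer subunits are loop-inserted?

Your fragment masses put the cut at P1–P1′, so the reference has a full-length inserted strand. Misleading differences arise when cleavage comes earlier, as with Glu-C, which leaves that strand four residues short and perturbs methyls at the foot of sheet A. That does not apply to your sample, and there is no reason to remake it. Calculate Δδ = √[ΔδH² + (ΔδC/4)²], plot it by residue and report the agreement as evidence of inserted subunits. Add that the overlay does not directly reveal their linkage.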